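# Choosing media for *Plasmodium falciparum* fitness competitions

## Can AlbuMAX alone hide a fitness cost?

Yes. In blood-stage culture, a 3D7 line lacking the invasion ligand EBA-140 loses to wild-type 3D7 much faster in human serum than in AlbuMAX. Expect the knockout-to-wild-type ratio to nearly halve each cycle in serum, while its decline in AlbuMAX is barely detectable. A mixture gives an intermediate cost. The supplement causes this difference, but the mechanism is unknown.

Serum alone can also mislead, because some fitness differences appear only in AlbuMAX. Between unrelated strains, the supplement can even reverse the winner.

## How should I set up the competition?

Run both media in parallel.

1. Prepare RPMI 1640 with 2 mM L-glutamine, 25 mM HEPES and 50 µM hypoxanthine. Add either 10% O+ human serum, not heat-inactivated, or 0.5% AlbuMAX II. Ideally, include a 50:50 mixture too. Keep supplement lots and O+ erythrocytes the same throughout.
2. Adapt each line separately to each medium. Two cycles is workable, though not shown to be necessary or sufficient.
3. Mix synchronized rings 1:1 in duplicate wells. Cultures of 5 mL at 5% hematocrit and 1% parasitemia work, with daily feeding and dilution to 1% every other cycle.
4. Sample at mixing and at least every other cycle. Measure the knockout fraction, p, for example by qPCR calibrated on DNA mixtures containing 0, 25, 50, 75 and 100% knockout.
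5. Regress ln[p/(1−p)] on the number of 48-hour cycles. The cost per cycle, s, is the negative of the slope.

## Does this apply to my knockout?

The knockout effect is established for one EBA-140 line. Whether it extends to other invasion ligands, strain backgrounds or supplement lots is not established. Natural variation in the chromosomal region containing EBA-140 also affects fitness differently in the two media, which supports a role for the gene itself. In your own knockout, a difference between media could instead reflect the line's culture history or an integrated plasmid.

Some large costs, such as that of the chloroquine-resistance region in 3D7 × NHP4026 progeny, are similar in both media. For these, AlbuMAX alone is adequate.

## When can I drop the serum wells?

Compare slopes between the media over five to eight cycles. If they agree within narrow errors, continue in AlbuMAX and limit conclusions to the media tested. Otherwise, keep and report both, confirming any difference with another serum lot and an independent or complemented line. If serum is unavailable, use AlbuMAX and report the cost as applying only there.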